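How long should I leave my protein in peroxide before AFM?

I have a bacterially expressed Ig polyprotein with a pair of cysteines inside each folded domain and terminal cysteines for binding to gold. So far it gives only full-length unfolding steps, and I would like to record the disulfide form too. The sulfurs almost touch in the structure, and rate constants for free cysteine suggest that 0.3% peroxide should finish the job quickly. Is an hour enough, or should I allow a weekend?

Even a weekend may leave most of those pairs reduced. Your rate constants describe thiols that peroxide can reach, and the fold probably shields yours, however close together they sit. The useful change is to add copper.

Get the protein into a buffer with no reductant or EDTA, which would tie up the metal. Add CuCl₂ to 1 mM along with your 0.3% peroxide and leave it overnight. Put one tube in the fridge and another on the bench, in case your domain needs warming.

In the morning, give it 20 mM TCEP on ice for 30–60 minutes. You get your gold-binding thiols back, and well-buried disulfides survive. Then gel-filter into 10 mM HEPES at pH 7.2 with 150 mM NaCl and 1 mM EDTA.

Expect a majority of short steps compared with your untreated stock. Keep pulling long and hard enough to open any reduced domains, or conversion will look better than it is. Experience with this recipe is limited to a few titin constructs, and the mixture can harm side chains, so look for mass changes and aggregates.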